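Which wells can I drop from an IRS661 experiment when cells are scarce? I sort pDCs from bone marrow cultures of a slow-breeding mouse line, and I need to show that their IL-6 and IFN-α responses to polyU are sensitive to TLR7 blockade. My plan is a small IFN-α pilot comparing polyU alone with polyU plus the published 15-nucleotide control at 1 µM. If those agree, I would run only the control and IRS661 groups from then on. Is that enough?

No, because your pilot examines the very readout on which that control can appear harmless. PolyU-driven IFN-α may stay steady even while the oligo increases polyU-driven IL-6. At 1 µM it can also induce both cytokines without any agonist. You could pass the pilot and then overestimate IL-6 inhibition.

Spend your cells on validating an equimolar IRS661 scramble instead. Ask for the same twenty bases in a different order, phosphorothioated throughout, without the 5′ inhibitory motif or newly formed CpGs or guanine stretches. Support for this advice is still thin, and scrambling doesn't guarantee inactivity.

Keep nine conditions: vehicle, scramble and antagonist, each in plain medium, with transfection reagent, and with complexed polyU. Start at 1 µM, and split every supernatant between the two assays, which costs no extra cells.

Look for baseline secretion without agonist and a stimulated scramble-to-vehicle ratio close to one across separate cultures. Extra cytokine means you need another scramble. Reduced cytokine means you should titrate down.

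Keep vehicle in later experiments too. Inhibition is 1 − (antagonist / vehicle) after removing the unstimulated vehicle background, and it should hold when the scramble replaces vehicle.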